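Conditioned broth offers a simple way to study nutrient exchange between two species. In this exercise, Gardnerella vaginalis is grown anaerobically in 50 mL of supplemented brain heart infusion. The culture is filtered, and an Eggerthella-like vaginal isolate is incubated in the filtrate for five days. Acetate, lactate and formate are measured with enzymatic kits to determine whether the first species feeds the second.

First establish that the exact donor strain can make the acids being assayed. Screen its corresponding genes for internal stops, frameshifts and truncations, then confirm secretion in three 48-hour pilot cultures, corrected for uninoculated medium. Consider type status only afterward.

The customary donor, type strain ATCC 14018, is unsuitable. Its pyruvate formate-lyase gene ends at a premature stop codon, and it adds no detectable formate to broth, leaving a capable recipient without that substrate. Start instead with UPII 315-A, whose formate secretion is characteristic of the Gardnerella examined so far.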